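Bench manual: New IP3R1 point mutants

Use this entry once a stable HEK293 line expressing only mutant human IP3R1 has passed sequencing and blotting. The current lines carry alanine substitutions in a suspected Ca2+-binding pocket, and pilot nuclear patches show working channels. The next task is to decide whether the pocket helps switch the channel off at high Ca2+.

1. Fill pipettes with Mg-free solution containing 100 µM Na-ATP and 1 µM IP3. This choice is decisive. The free ATP EC50 is about 150 µM, and saturating 5 mM can make defective channels close normally. Changing IP3 will not expose them.
2. Buffer Ca2+ with a chelator, since 100 µM ATP buffers poorly. Recalculate and measure free Ca2+ whenever ATP changes.
3. Record at 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+. Expect similar peak activity, shifted rightward, so extend the series until wild type declines and replicate most there.
4. Add a 5 mM ATP series to assess ATP dependence, then verify differences at 10 µM IP3.
5. Fit each limb separately. Higher open probability during the decline, with unchanged activation, indicates selectively weaker inhibition.
6. Confirm closure without IP3 to exclude leaky mutants.
7. Image expression-matched cells, since this guidance rests on limited evidence from one site. If only the cells show a phenotype, revisit the pipette solution.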